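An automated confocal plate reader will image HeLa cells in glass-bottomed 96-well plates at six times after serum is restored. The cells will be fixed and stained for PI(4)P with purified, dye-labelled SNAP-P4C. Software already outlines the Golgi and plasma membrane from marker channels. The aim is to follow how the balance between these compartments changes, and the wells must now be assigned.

Each compartment's signal is roughly its unoccupied lipid multiplied by a detection efficiency. With antibodies, saponin makes Golgi efficiency small and digitonin makes surface efficiency small, forcing paired wells. SNAP-P4C detects both, plus endosomes, in one preparation, so pairing only discards within-cell information.

Therefore, fix every well with 37°C 4% paraformaldehyde/0.2% glutaraldehyde, quench, and stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA. Wash cold and post-fix. From each cell's mean intensities, calculate R = (Golgi − background)/(surface − background). The efficiencies may differ, so R is relative. Confirm that PI4KIIIβ inhibition lowers it.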